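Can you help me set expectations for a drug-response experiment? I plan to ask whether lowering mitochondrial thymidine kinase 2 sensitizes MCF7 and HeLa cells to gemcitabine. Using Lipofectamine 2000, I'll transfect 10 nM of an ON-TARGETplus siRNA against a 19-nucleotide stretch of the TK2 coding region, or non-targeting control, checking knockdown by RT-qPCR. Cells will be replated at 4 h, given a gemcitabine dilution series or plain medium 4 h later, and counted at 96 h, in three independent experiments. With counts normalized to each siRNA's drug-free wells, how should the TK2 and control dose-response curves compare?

Let's draw the pathway first. Gemcitabine is activated mainly by deoxycytidine kinase, which is feedback-inhibited by dCTP, and gemcitabine triphosphate competes with dCTP for incorporation into DNA. TK2 phosphorylates deoxycytidine as well as thymidine, so lowering it should tend to reduce dCTP and favour both activation and incorporation. TK2 can also phosphorylate gemcitabine, but too poorly for that loss to be likely to protect cells.

Next we check timing. Drug arrives eight hours after transfection, when the message may be falling but much of the protein remains. That could defeat a brief drug pulse. Here exposure continues for nearly four days, so knockdown has time to develop while cells at intermediate doses are still cycling. We would expect the delay to trim the effect, bearing in mind that RT-qPCR can overstate protein depletion.

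We should also ask whether the siRNA itself changes growth. Normalizing to its own drug-free wells removes the baseline difference in counts, although substantial arrest could still blunt an S-phase drug. Cycling cells obtain most of their nucleotides without TK2, so such arrest is unlikely, and the raw counts would reveal it.

We therefore expect the TK2 curve to sit modestly to the left of the control in both lines, with a lower IC50. Both start at 100%, separate most at intermediate doses and converge at high doses. As a rough estimate, think of a shift of up to about twofold, probably larger in whichever line has more TK2 activity to lose.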